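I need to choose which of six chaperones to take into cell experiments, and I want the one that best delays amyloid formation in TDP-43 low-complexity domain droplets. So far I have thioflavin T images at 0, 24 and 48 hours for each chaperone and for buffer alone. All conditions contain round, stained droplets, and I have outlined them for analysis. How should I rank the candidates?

Most people would rank them by how little the droplets brighten. That could make a useless chaperone look protective, because droplets stain when fresh and may stay round and equally bright while the sample forms amyloid. It is unclear how many proteins behave this way, so leave brightness out of the score unless it proves to track bulk kinetics. Build the ranking on whole-sample half-times.

First, set up every condition in a sealed plate with 10 µM thioflavin T, matching temperature and agitation. Adjust the gain so preformed fibrils do not saturate it. From mixing onward, collect 485 nm emission with 440 nm excitation every 15 minutes.

Next, subtract dye blanks, including any nucleic acid you use. Run each chaperone alone and, ideally, a TDP-43 variant that makes droplets without fibrils.

Where the signal clearly rises beyond control drift, calculate f(t) = (F(t) − F0)/(Fplateau − F0), using that well's fresh-droplet reading as F0. The half-time is where f reaches 0.5, which need not mean half the protein is fibrillar. Divide it by the buffer-only half-time, and rank on that ratio across independent preparations. Prolong unfinished runs, give two-phase curves two half-times, and list flat curves separately as no conversion detected.

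Before choosing, examine fresh and aged samples by negative-stain electron microscopy. A lasting rise plus new, unbranched fibrils counts as conversion, regardless of detergent sensitivity. Look especially hard at flat-curve candidates, since fibrils that bind dye poorly would mimic protection. Those need timing by electron microscopy.

Finally, confirm that seeds speed up the buffer-only reaction and that fibrils also arise without dye. Use your images to check whether any chaperone alters condensation itself.

Advance the candidate with the longest reproducible delay that the grids support. These measurements will not locate fibril growth relative to the droplets or prove cross-β structure.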